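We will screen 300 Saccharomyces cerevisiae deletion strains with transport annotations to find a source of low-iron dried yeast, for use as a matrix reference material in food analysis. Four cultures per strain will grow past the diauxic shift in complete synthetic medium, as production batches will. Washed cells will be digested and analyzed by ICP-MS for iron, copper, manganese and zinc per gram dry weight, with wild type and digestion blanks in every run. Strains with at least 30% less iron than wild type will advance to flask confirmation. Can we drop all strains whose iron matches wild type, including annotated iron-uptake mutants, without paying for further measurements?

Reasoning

The first thing I wonder is whether a real uptake defect could hide behind a normal iron reading. It could, since yeast has overlapping uptake routes, and a strain lacking Fet3 or Ftr1 can still acquire iron through Fet4 when enough is available. That would matter if you were assigning gene functions. But you want powder containing little iron, and a mutant that compensates its way back to wild-type content is no use to you.

Could a strain look ordinary in the screen and then turn out low in production? Iron content depends on medium and growth phase, but you have matched both. Aeration may change with scale, though that is a thin reason to retain strains showing no advantage. A respiratory mutant might stall at the diauxic shift, but dry weight normalization accounts for its smaller harvest, and poor yield would hardly recommend it.

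Next, outside iron could mask a low value. Your digestion blanks cover reagent contamination. They would miss iron precipitated on cell walls, but whatever survives washing would also end up in similarly washed production yeast, where it counts toward the total. Argon oxide interference could inflate readings, but routine collision cell operation and blanks deal with that, while wild type in every run covers differences between runs.

That leaves chance. If cultures vary by around 10%, four replicates give a standard error of about 7% on the difference from wild type. A true 30% reduction would seldom look like a match, although it could land just short of your cutoff.

So yes, I am fairly confident you can drop the strains that match wild type, annotated uptake mutants included, without further measurements. Take the low-iron hits to flask confirmation as planned.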